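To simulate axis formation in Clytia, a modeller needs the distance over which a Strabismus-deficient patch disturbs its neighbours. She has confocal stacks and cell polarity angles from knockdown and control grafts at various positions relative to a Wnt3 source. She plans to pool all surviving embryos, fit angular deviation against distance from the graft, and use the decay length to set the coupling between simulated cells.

Measured deviation reflects both gene loss and healing, because a poorly integrated graft can itself become a far-reaching aboral pole. A pooled decay length therefore mixes two causes.

To isolate gene loss, first inspect actin in three dimensions, blind to polarity. Set aside protrusions, rosettes and grafts ringed by elongated cells. Knockdown reversal occurs aborally, spares other sides and is masked near Wnt3, so fit the aboral sector of flush grafts far from the source, against matched controls. Evidence for this pattern is limited, so check the length in flat, injected mosaics.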